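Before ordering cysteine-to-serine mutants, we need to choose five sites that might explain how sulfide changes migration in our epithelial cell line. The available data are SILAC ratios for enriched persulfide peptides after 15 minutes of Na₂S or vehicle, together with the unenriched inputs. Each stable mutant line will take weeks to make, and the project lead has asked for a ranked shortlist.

After a short sulfide pulse, almost no persulfide sites may be measurably raised, so the highest ratios can be noise. Establish induction before cloning.

1. Rescale ratios by the median of non-cysteine input peptides, which preserves any general increase.
2. Run a pilot comparing Na₂S and polysulfide (200 μM Na₂S₄, 30 minutes) with vehicle. Polysulfide should lift most sites, which separates an ineffective treatment from a failed assay. If neither shifts, troubleshoot first.
3. Measure total persulfidation in parallel dishes. Findings vary between labs for untested reasons, and some cells show clear gains after 1 to 24 hours of sulfide salt.
4. Shortlist sites quantified in three of four label-swapped replicates that rise at least 1.3-fold with p ≤ 0.05. If hits are sparse, require multiple-testing correction, because hundreds of tests produce chance winners.
5. Postpone the order if only polysulfide works, and try other sulfide doses, longer exposures, or hours of GYY4137. Polysulfide hits show susceptibility but cannot establish what Na₂S did. Migration could still depend on undetected sites or another mechanism.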